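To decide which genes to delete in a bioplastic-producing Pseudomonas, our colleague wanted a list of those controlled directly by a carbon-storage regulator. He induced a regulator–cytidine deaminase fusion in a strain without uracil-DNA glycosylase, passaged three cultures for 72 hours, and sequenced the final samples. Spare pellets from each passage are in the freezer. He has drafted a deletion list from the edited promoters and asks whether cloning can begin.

The list is not ready, because nothing shows that 72 hours was a good time to sample. It is natural to suppose that permanent mutations become steadily more common. In these cultures, however, editing may be highest after about one day and then diminish across targets, even under gentle dilution. Selection is the likely cause, though it is unproven. Without fresh editing, a fractional growth deficit s multiplies the odds of being edited by 2^(−sg) over g generations. Harmless edits fade too when their carriers have costly ones elsewhere, so useful deletion candidates may have slipped below detection.

He should amplify several known promoters, both strong and weak, from the spare pellets and follow the most edited base of each by Sanger sequencing. The series must bracket 24 hours, since his optimum could differ. If editing peaks before 72 hours, he should sequence all three cultures from that time at about 100-fold coverage and rebuild the list from shared variants absent from parent, empty-vector and deaminase-only controls. Cloning can begin once binding assays confirm the candidates.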